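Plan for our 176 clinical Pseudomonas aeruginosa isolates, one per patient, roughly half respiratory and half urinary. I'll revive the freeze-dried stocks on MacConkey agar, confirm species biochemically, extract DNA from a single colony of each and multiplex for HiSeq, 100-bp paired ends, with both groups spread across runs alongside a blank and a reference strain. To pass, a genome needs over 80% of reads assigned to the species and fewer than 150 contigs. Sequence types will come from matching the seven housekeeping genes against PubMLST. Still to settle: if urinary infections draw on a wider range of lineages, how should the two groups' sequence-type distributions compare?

I'm looking for any step that could add or remove lineages in one group more than the other. With one isolate per patient and both groups spread across runs, repeat sampling and batch effects are covered. Picking a single colony could miss a second strain, but most infections are dominated by one lineage, and variants arising within a patient usually keep their sequence type. That should barely affect a comparison between patients.

The contig limit deserves more thought. P. aeruginosa has a large, GC-rich genome, and 100-bp reads can't span its longer repeats. Depending on coverage and whether tiny contigs are counted, I'd roughly expect anything from several tens to a few hundred contigs, so some sound genomes may fail, particularly those rich in mobile elements. To erase or reverse a real difference, though, those losses would have to be substantial and reshape the two groups differently, for example by removing a dominant respiratory clone. Some loss from both groups seems likelier. I can check cheaply, since the seven housekeeping genes can be typed directly from reads even when the assembly is fragmented.

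I also wonder about types missing from PubMLST. Discarding them or pooling them as unknown would understate diversity, but giving each well-supported new profile its own label prevents that.

So, if urinary infections draw on a wider range of lineages, I expect the urinary group to show more distinct sequence types, more singletons and a smaller share of isolates in its commonest types. The respiratory group should be more concentrated, although widespread clones will probably appear in both. I'd compare richness rarefied to equal numbers, along with Simpson's diversity, and confirm that including the contig failures leaves the picture unchanged. With about 88 isolates per group, both will contain many singletons, so a modest difference may be hard to resolve.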